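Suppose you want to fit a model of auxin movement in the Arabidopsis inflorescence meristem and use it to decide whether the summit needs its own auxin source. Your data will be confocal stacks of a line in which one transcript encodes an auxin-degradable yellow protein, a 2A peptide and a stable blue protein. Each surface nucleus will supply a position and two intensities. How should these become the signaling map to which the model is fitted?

Start with what sets the intensities. Both proteins come from one transcript, so transcript abundance cancels in yellow/blue. What remains at position x can be written as

R(x) = B(x) × F(x),

where F is the fraction of yellow surviving hormone-triggered degradation and B is the ratio you would see without that degradation. Reading low R as high signaling assumes that B is constant.

That assumption can fail. In this tissue, degron-free pRPS5a-driven VENUS-2A-TagBFP has a lower ratio at the center and a nearly even one elsewhere. The cause is unknown, and it is not established that sensors share the dip. If yours does, the model could invent an auxin source to explain it.

Since R alone cannot separate B from F, you need a line in which F is 1.

1. Build a degron-free control with the sensor's promoter, fluorophores and linker, with both proteins targeted to the nucleus. Check expression in the generation you will image.
2. Image and process both lines identically. Calculate yellow/blue for each surface nucleus, and align meristems on their centers.
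3. Divide each image's ratios by their mean and compare the maps side by side. This matches scales but leaves any dip in place.
4. Using ratios from before that rescaling, confirm that auxin lowers the sensor's ratio and leaves the control's unchanged.

The equation suggests dividing the sensor map by the control map. However, that assumes the same B for two different yellow proteins, and the correction is unvalidated.

Fit the sensor values directly wherever the control is flat. Where it dips, treat signaling as possibly inflated and seek an independent readout. A FRET measurement of hormone concentration would inform the model, but could not alone confirm high signaling, which also depends on receptors. Do not add a central source if its only support is a low ratio where the control also dips.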